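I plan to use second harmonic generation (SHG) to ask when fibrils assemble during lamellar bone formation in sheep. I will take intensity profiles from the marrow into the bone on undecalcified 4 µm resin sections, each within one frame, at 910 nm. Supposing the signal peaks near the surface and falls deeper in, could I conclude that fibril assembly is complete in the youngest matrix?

Laser drift between images need not trouble you, since each profile comes from one frame. The weak point is using intensity to follow assembly when an earlier state may also give the signal. A measurement that responds to alignment can be strong before the aligned parts have joined, and can weaken as other material accumulates around them.

Your peak would probably be deep osteoid, whose collagen molecules appear to be ordered already. The evidence is slim, but expect this layer to be brighter than mature bone while holding far fewer fibrils, possibly because mineral attenuates SHG. You would be declaring assembly finished where fibrils are still sparse.

To place the peak, map calcium and phosphorus on that same section and register the images by osteocyte lacunae. A bordering band roughly 8 µm wide, with SHG but little mineral, is provisionally deep osteoid. Then answer the assembly question by transmission electron microscopy, which should show few fibrils in the layer where your profile is highest.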